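Seeing little of a second drug bound outside a cell, a hasty reader would assume that it cannot hinder the transporter OCT1. Yet it can markedly slow the export of a drug already inside, possibly by accumulating there and taking up the transporter's inner site.

It is equally tempting to assume that enzymes which each work better on yeast fat droplets will work better still when anchored together. The combination can fall below the best single enzyme, probably because they vie for space.

In both cases, performance seems to depend on how many others need the same limited thing.

Exercise

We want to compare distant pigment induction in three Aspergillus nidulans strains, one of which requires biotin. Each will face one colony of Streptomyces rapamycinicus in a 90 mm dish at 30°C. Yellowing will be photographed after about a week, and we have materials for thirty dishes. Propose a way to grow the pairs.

Solution

Start by asking what must be shared. The single colony's inducer takes the place of the transporter or droplet, while the fungal cells are the contenders. More mycelium possibly means too little inducer for each cell. Whatever the mechanism, even standard minimal agar gives thick growth with barely visible induction, so responsive strains could all be scored as unresponsive.

The design should therefore hold fungal growth sparse while still feeding both partners. Prepare bulk agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, and no added carbon or nitrogen. Cut two 15 mm wells. Fill the bacterial well with M79 agar and the fungal well with minimal agar containing 1% glucose, 10 mM nitrate and biotin. Inoculate each with 1 µL of spores. Check that every strain spreads and stays uncoloured when alone, choose a spacing at which colour precedes contact, and compare the thin mycelium facing the bacterium.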